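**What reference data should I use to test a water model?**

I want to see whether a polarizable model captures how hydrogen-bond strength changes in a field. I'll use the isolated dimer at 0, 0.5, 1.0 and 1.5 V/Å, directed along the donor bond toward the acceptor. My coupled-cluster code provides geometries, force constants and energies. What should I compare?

**Best answer**

Several of those outputs sound like strength but describe different things. Length locates the bottom of a well, stiffness gives its curvature, and a disturbance can change the depth without either keeping pace.

In this dimer, H···O barely moves over your range, though binding rises above roughly 0.5 V/Å. A test on distance could therefore pass a model that misses the strengthening entirely.

Compare binding energies. In both model and reference, optimize each monomer with its dipole aligned in the dimer's field, add their energies, and subtract the dimer's. Use CCSD(T) at the basis set limit for the reference. If your model is flexible, compare the donor O–H red shift too, as supporting evidence. At 0.5 V/Å that shift appears despite slightly weaker binding, so score the model on the energy.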